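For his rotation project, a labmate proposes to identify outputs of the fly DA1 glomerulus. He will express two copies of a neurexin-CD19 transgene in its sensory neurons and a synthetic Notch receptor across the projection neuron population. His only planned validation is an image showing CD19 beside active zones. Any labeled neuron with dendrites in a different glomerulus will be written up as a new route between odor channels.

The cells he would call discoveries include the very cells that should serve as his negative controls. Uniglomerular neurons of other glomeruli are known non-partners, and an overexpressed neurexin fusion can label them, probably via ligand beyond the synapse. It reaches active zones all the same, so his image cannot establish specificity.

Synaptobrevin and syndecan fusions label uniglomerular neurons only within donor glomeruli, while missing some real partners. Experience differs between labs, and he needs a direct comparison in his own stocks before keeping or discarding neurexin.

He should express each of the three separately in the DA1 sensory neurons and score 10–20 lobes apiece, along with driverless controls. Labeled uniglomerular cells should be sorted by whether their dendrites occupy DA1. If the outside count exceeds background, changing domains or dropping to one copy may help, and either change needs retesting.

He should proceed with a ligand that labels DA1 partners and leaves other glomeruli at background, and withhold any claim of a new route until electron microscopy or paired recordings support it.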